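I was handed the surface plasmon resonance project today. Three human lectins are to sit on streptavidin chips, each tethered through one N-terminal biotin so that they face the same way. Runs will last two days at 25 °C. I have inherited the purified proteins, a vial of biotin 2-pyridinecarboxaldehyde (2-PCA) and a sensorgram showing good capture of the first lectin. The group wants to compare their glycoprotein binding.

My first impulse is to use that vial for everything, but capture only tells me that biotin is attached somewhere. It also says nothing about the other lectins, whose local environments may change both where a reagent reacts and how long it stays. Flowing buffer will carry away any protein whose tether breaks.

So I need a small grid, with each lectin against two different biotin 2-PCAs and a biotin triazolecarbaldehyde. I'll collect intact masses after labeling and again after 24 hours of cold dialysis.

What if a second biotin survives? Then I can't trust the one-biotin peak either, since it might contain molecules that shed the terminal label and kept the stray. Checking lysines wouldn't be enough, because 2-PCAs can persist elsewhere. I don't know how common that is, so I'd digest and map by tandem mass spectrometry, or abandon that pairing.

Next I'll dialyze the candidates at 25 °C for two days and calculate loss as 1 − (final labeled fraction / starting labeled fraction). Each lectin gets whichever reagent leaves the most single, terminal biotin, even if that means three different reagents.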